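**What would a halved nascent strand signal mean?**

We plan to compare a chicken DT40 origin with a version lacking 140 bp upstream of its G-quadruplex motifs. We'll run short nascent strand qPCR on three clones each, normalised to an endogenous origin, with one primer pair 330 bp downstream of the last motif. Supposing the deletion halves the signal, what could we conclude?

**Best answer**

A deletion read with shared primers makes me ask whether both measurements cover the same spot. If the sampled spot moves along a gradient, its movement gets reported as a change in the whole.

At origins, this happens when DNA is removed between the motifs and the amplicon. The amplicon climbs the nascent strand peak, and a move of under 200 bp can roughly double the signal.

Your deletion lies on the other side of the motifs, so the amplicon stays 330 bp away in both constructs. Keep the shared pair and read the result normally. A halving across clones would indicate that the upstream segment contributes to initiation there.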